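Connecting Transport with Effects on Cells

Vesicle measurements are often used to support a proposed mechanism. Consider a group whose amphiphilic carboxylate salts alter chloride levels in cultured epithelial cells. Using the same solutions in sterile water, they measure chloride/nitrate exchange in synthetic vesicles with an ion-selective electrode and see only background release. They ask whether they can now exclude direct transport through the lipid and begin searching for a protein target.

An efflux trace records what a compound does when delivered in a particular way. Amphiphiles that associate with themselves can give background readings from plain water despite being active from DMSO. Excluding a mechanism on the aqueous traces alone is therefore premature.

The deciding step is a repeat from neat DMSO, the default solvent for this work. Prepare 5 mM stocks and dispense them undiluted into the stirred suspension. For 3 mL of 1 mM lipid, 60 µL supplies 10 mol%. Escalate by volume, with corresponding blanks, until solvent leakage interferes.

The advice derives from one chemical family, and reports elsewhere are inconsistent. Some of its members retain their potency from 95:5 water/ethanol in pH-gradient measurements, and whether assay or solvent explains this is unknown. Compare water, water/ethanol and DMSO directly, using equal doses and a single vesicle preparation, and publish each stock's solvent and concentration.

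Activity from DMSO keeps direct transport open as a mechanism, without proving that it occurs in cells. Because the cells received an aqueous formulation, its result must also be reported.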